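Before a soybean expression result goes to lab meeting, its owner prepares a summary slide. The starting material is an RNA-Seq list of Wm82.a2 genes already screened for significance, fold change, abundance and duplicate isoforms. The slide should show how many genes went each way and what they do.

1. Flag transcripts matching nuclear or organellar rRNA at approximately 90% identity over 100 bases. This annotation includes dozens of ribosomal DNA models that routine screens can retain.
2. Count them separately in each direction. Unequal rRNA content moves them together, sometimes contributing a quarter to a third of one side. Evidence for that size is slim, so check yours.
3. Retain ribosomal protein genes, because their transcripts are mRNAs.
4. Show totals with and without flagged models, and interpret only the latter, so one rRNA difference cannot pose as widespread regulation.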